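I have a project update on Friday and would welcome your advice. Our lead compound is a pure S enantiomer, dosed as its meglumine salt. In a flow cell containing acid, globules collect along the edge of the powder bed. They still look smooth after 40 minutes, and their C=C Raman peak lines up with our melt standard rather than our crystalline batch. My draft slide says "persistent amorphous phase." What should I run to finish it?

That slide could be presenting crystals as amorphous drug. A polymorph you have never measured may share the melt's peak and preserve the globules' outline. The evidence for this is limited to one drug, so check yours directly.

Your priority is to test order in the wet bed, globules and cloudy effluent separately, every few minutes, while logging pH. Use second harmonic imaging, which suits enantiopure crystals. Look for a narrow emission at half the laser wavelength, turn the polarization to catch dim crystals, and register the images with Raman maps so that undissolved salt does not fool you. Crossed polarizers or diffraction will serve if that instrument is unavailable.

At those same spots, compare complete spectra, including 2850–3100 cm⁻¹, with melt, salt and about five averaged crystal orientations. Repeat the run, and send anything suspicious for powder diffraction, bearing in mind that drying may alter it.

Keep your wording only where everything matches the melt and no order appears. If Friday comes first, write "band differs from reference crystal; form unresolved."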